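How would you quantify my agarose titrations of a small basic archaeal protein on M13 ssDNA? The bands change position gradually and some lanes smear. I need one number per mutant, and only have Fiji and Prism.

I'd measure the intensity-weighted mean migration of each lane, then report the protein concentration giving half the maximal shift. Each M13 molecule binds many proteins, so gradual movement is expected, and the mean handles smears without forcing you to divide them into bound and free DNA.

In Fiji, open unsaturated raw TIFFs and rotate them so that migration runs left to right, with bright DNA on a dark background. Draw a rectangle from just outside the well to beyond the fastest signal in any lane, use Analyze, then Plot Profile, and copy the values into Prism. Use the same rectangle for every lane and subtract the profile of an empty one. Multiply distance by intensity, sum the products and divide by the summed intensity to get the mean migration, d. The relative shift is (d0 minus d)/d0, where d0 comes from the DNA-only lane on that gel. Running that control at both edges reveals uneven migration.

Check which way the bands move before fitting. Some small basic proteins, such as HIV nucleocapsid, compact M13 so that it runs ahead of free DNA, then aggregate it into slow smears at higher inputs. Yours may not, but if it does, the two effects can cancel in the mean. In that case, reverse the sign of the shift and fit only up to the fastest lane. Flag any mutants that only slow the DNA, as their midpoints won't be comparable.

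Plot shift against protein concentration and fit Prism's "Specific binding with Hill slope" model. Prism labels the midpoint Kd, but call it an apparent K½, and don't take the slope as proof of cooperativity. Fit three independent titrations separately, compare log K½ values, and report each mutant as a fold change from wild type run alongside, with a 95% confidence interval. Keep DNA concentration and running conditions identical.

If weak mutants never plateau, or the plateaus differ greatly, use the concentration needed to reach a fixed shift, such as half the wild-type maximum, for the whole set. Report a lower limit for any that never get there. Exclude lanes with substantial DNA stuck in the well, and remember that charge mutations can alter mobility as well as binding.

Finally, compare your midpoints with the concentration of binding sites, which is the nucleotide concentration divided by the footprint. If they are similar, you are mostly measuring stoichiometry, and less DNA or more salt will separate the tighter mutants.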